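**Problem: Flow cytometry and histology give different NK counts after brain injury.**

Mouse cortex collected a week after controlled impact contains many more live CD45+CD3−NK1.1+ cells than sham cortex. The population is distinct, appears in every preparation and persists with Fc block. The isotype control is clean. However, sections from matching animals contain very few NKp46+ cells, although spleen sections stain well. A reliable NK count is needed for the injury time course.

**Possible cause:** The flow gate may contain myeloid cells. In symptomatic SOD1-G93A spinal cord, both microglia and CD45-high F4/80+ cells can be NK1.1-positive. Increased microglial Klrb1c, which encodes NK1.1, suggests that the antibody is finding its true target. Clean staining controls therefore say nothing about lineage. Findings vary among laboratories and come from a different disease model, so check this explanation in injured cortex.

**Remedy:**

1. Stain fresh samples for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Make the decisive plot by displaying the original population on CD45 versus CX3CR1. Microglia are CD45-intermediate CX3CR1+, macrophages are CD45-high CX3CR1+, and candidate lymphocytes are CD45-high CX3CR1−.
3. Rebuild the analysis with those compartments first. Inspect F4/80 in both CD45-high gates and remove myeloid cells from the lymphocyte candidates. Avoid excluding on CD11b alone, which mature NK cells express.
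4. Set a separate NK1.1 background for each compartment.
5. Score nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells. Use CD49a to distinguish type 1 innate lymphoid cells, and list CD3+NK1.1+ cells separately.
6. Multiply each compartment's cell count by its NK1.1+ fraction. Divide its injured-minus-sham difference by the overall difference to find its contribution to the excess.

**Verification:** True NK accumulation should remain after myeloid exclusion and be visible with an independent marker. If the excess is myeloid, measure Klrb1c in sorted cells. If it is nonmyeloid but sections remain nearly empty, consider meningeal cells included in the suspension or reduced NKp46 expression.

**If no tissue remains:** Report a rise in “CD45+CD3−NK1.1+ cells” and explain that the panel cannot separate NK cells from microglia, macrophages or other innate lymphoid cells. Renaming the population “innate lymphoid cells” would still claim more than the data show.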